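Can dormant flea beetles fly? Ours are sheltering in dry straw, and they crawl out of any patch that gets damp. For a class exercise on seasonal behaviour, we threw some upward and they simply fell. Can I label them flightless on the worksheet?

Their retreat from damp straw is the clue, because it shows what still motivates them. Dormant beetles that can fly may ignore being thrown, so hold off on that label. Half submerge an earthen tile in a tray, away from the sides, and put about 20 beetles on its wet, exposed top. Wetness encourages departure while the moat discourages walking. Count takeoffs, noting swimmers separately. The evidence comes from just one darkling species, so try both tests on separate batches of yours. Label any that stay "no flight seen."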